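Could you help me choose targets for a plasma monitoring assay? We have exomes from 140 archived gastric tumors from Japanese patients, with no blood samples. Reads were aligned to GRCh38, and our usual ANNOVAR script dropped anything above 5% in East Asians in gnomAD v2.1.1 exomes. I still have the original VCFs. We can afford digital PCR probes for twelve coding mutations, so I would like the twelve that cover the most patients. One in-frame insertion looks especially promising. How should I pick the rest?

Redo the germline filter before ordering probes. Very common alleles can be entirely missing from an older gnomAD release, and your script lets them through. Ranking by patient coverage then puts those polymorphisms first. Your insertion could be one, in which case its probe would be positive with or without cancer.

1. Normalize the original calls and annotate them with current East Asian frequencies. Keep missing values distinct from zero. This update matters most: moving from v2.1.1 to v4 exomes can remove roughly a quarter more coding and splice variants, even at 5%.

2. Remove anything above the cutoff in any of current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Japanese panel. Expect a smaller gain from the added sources, and do not use the national panel alone.

3. Measure the release effect yourself, since the evidence for its size is narrow. On identical calls, compute 100 × (new removed − old removed) / old removed. Split the gain by variant type and by whether the old entry was missing or below 5%.

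4. Look up the insertion, other highly recurrent survivors and your shortlist in a second local resource.

5. Review what you discarded. Check quality flags and allele numbers, particularly for variants common only in gnomAD exomes, which may be artifacts. If you can obtain unrelated Japanese normals, process them identically and compare classifications. Combining databases can cost you real mutations.

6. For each candidate, divide the number of carriers with a variant allele fraction of 40–60% by the total number of carriers. Flag it as possibly germline if the result exceeds half. A substantial share may be flagged even now.

Then choose your twelve by patient coverage, favoring unflagged candidates. Seek matched normal tissue from some carriers, perhaps from uninvolved surgical margins, because you need it to confirm that a target is somatic.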